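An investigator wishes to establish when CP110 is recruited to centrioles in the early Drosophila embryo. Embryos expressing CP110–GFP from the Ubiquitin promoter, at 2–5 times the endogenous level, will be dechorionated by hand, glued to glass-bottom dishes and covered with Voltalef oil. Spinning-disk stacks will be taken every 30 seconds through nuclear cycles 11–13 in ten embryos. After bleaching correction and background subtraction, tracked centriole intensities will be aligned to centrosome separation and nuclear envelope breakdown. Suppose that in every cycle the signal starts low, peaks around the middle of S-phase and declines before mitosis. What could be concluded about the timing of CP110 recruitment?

The main thing I would weigh is whether extra CP110–GFP could create the pattern. Excess protein might occupy weak sites, saturate normal ones or bring loading forward somewhat. To invent your result, though, it would have to produce binding that both rises and reverses at the same stage of three successive cycles. The Ubiquitin promoter supplies an essentially steady maternal pool over these minutes, so the periodicity must come from regulation in the embryo. Saturation would tend to flatten the curve. A two- to fivefold excess could well affect amplitude, but is unlikely to create a mid-S-phase peak, particularly if centrioles duplicate and nuclei divide normally.

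I also considered whether imaging could explain the decline. Bleaching cannot readily give a signal that recovers every cycle, and you correct for it. Centrosome separation divides the signal between two spots, which can contribute to the low starting value, but it does not explain a later rise and fall in tracked centrioles. Provided the stacks contain the whole spot, movement in depth should matter little. Sampling every 30 seconds is adequate for S-phases lasting roughly 5–15 minutes, and your two landmarks allow for the lengthening cycles.

You can therefore conclude that CP110–GFP recruitment is cyclical in cycles 11–13, with net accumulation in early S-phase, maximal levels around mid-S-phase and net loss before mitosis. This is a reasonable account of CP110 timing, reported with the expression level stated. The peak marks where binding and loss balance, so the fastest net recruitment comes earlier, on the rising part of the curve. Because mother and daughter are unresolved by spinning disk, the timing describes the pair together.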